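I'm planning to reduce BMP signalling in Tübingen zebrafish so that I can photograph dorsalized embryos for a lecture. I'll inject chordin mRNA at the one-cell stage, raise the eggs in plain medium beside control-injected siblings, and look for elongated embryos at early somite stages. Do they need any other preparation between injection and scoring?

No, they can develop as they are. Extra preparation matters when zebrafish are bathed from late blastula in 10 μM dorsomorphin dihydrochloride from a water stock. There you remove the chorions first, because leaving them on risks much weaker dorsalization. Your inhibitor, however, is Chordin protein, which the embryo makes from the mRNA you inject. Nothing has to act from the bath, so that concern doesn't arise. Inject through the chorion as usual, discard damaged or unfertilized eggs, and score elongation with the chorions on.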